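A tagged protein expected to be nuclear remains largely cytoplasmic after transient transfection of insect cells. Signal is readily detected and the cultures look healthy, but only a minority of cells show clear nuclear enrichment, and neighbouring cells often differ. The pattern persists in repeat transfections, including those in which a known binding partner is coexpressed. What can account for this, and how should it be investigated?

The likeliest explanation is uneven expression, since transient transfection gives neighbouring cells very different doses. Excess protein can overwhelm import or outnumber a partner needed for nuclear retention, and cotransfection doesn't guarantee the right ratio. Label the partner and plot the nuclear to cytoplasmic ratio against both signals in individual cells. If dim or partner-rich cells are the nuclear ones, cut the target plasmid three- to tenfold, keeping total DNA constant, or express both from one vector.

Next, entry may be slow or regulated, so a snapshot catches cells at different stages. Run a time course, ideally after a short pulse from an inducible promoter. The protein may also enter and be rapidly exported. Accumulation after two to four hours in about 20 nM leptomycin B would point to CRM1-dependent export, although a negative result needs a responsive control.

If localisation is poor at every dose and time, suspect the fusion. Blot for full-length protein, sequence the construct, and move the tag to the other end or stain an untagged version.

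Throughout, include a DNA stain and a known nuclear protein, because round insect cells are easy to misjudge. Concanavalin A coated glass helps flatten S2 cells. If nothing helps, the line may lack a necessary signal or modification, so try cells closer to the protein's native tissue.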